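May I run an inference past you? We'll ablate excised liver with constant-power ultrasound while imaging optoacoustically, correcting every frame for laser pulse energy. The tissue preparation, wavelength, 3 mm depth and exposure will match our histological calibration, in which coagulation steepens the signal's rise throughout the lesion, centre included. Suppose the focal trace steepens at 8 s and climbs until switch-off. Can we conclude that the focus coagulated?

Laser drift would be the obvious objection, but your pulse correction removes it. A subtler issue is that heating alters the optics you measure through, so greater damage needn't give greater signal. In brain at 780 nm, the core can dim during sonication, probably as scattering shuts light out. Experience there is mixed, which is why the direction must be checked for each tissue and wavelength.

For that to mislead you, lost illumination would have to outweigh the gains at the lesion's centre. Your calibration is exactly the required check, and it establishes that the signal rises there under your conditions. So yes, read the steepening as coagulation. Apply your calibrated criterion as it stands, and report the focus as coagulated, with the signal change beginning at about 8 s.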